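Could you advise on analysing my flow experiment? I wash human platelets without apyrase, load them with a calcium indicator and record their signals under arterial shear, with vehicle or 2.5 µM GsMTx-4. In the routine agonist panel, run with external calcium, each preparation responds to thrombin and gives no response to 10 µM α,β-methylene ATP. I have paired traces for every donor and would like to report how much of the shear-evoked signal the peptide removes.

Compare GsMTx-4 directly with vehicle within each donor, using the traces you already have.

That comparison can mislead when the ATP-gated channel P2X1 is functional, because 2.5 µM GsMTx-4 reduces its calcium responses by about 40%. This applies in whole blood, where ectonucleotidases protect it from desensitisation, and in washed platelets kept with apyrase. Your cells were prepared without apyrase and do not respond to α,β-methylene ATP, so there is no P2X1 activity for the peptide to remove. You need no extra antagonist arms.

Subtract the resting baseline from each trace and integrate the signal over the same period of shear. Average any technical repeats, then calculate 100 × (1 − G/C), where G is the response with GsMTx-4 and C is the response with matched vehicle. Plot the individual donor percentages with their mean and confidence interval.

Describe the result as the GsMTx-4-sensitive share of the shear-evoked calcium signal, and include the agonist panel in your methods. Piezo1 is the leading candidate, although the peptide alone cannot identify the channel.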